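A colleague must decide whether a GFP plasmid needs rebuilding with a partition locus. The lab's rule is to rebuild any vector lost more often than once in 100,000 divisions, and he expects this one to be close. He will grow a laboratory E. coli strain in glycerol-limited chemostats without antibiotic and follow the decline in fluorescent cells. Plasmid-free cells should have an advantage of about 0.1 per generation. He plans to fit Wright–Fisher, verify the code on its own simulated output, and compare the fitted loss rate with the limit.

The measurements are suitable, but the analysis could condemn an acceptable plasmid. The fall in fluorescence is a fast sweep by plasmid-free cells, and the loss rate is their formation rate. For simulated chemostat sweeps at this advantage, Wright–Fisher estimates s well while exaggerating formation three- to fivefold. If that carries over to his vessels, a true rate of 5 × 10⁻⁶ would read as roughly 2 × 10⁻⁵ and fail the rule. Uncounted start-up growth might be responsible, or the rate might be compensating for the model's lack of overlapping, nutrient-limited generations.

His code check will reveal none of this, because Wright–Fisher recovers parameters correctly from its own output. I suggest the following changes.

1. Define three populations: plasmid carriers, plasmid-free cells and carriers with other beneficial mutations.
2. Give each a growth rate gᵢ = rᵢS/(S + k), where S is glycerol, rᵢ is maximum growth rate and k is the half-saturation constant. At dilution rate D, density changes as dxᵢ/dt = xᵢ(gᵢ − D).
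3. Track glycerol with dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, using his feed concentration S₀ and yield Y.
4. Count one generation per ln(2)/D, and define s = ln(2) × (r_free/r_carrier − 1).
5. Starting from his inoculum, advance in small increments, drawing Poisson counts of divisions, washouts, plasmid losses and other mutations.
6. Simulate across plausible loss rates and advantages, train a neural posterior estimator, and apply it to the GFP-positive fractions.
7. Generate about five additional trajectories with known parameters near his estimates. Fit them with both models, recording estimated-to-true ratios and interval coverage, to learn how each behaves at his settings.

He should base the decision on the chemostat fit, keeping the plasmid if the interval lies below 10⁻⁵, rebuilding if it lies above, and measuring loss directly if it straddles the limit.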